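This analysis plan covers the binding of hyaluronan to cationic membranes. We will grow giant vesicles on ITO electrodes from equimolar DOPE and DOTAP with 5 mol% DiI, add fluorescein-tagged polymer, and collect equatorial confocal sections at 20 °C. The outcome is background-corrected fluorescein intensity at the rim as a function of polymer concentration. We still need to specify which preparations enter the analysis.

Most people would first swell these fluid lipids at ambient temperature, then strengthen the field. That gives essentially nothing to measure, probably because this much DiI encourages neighboring bilayers to join from about 20 °C upward. We will therefore electroform for three hours at 3 ± 1 °C, where the mixture, dye included, should be lamellar. Only batches with a logged chamber temperature in that range will qualify, and only sedimented vesicles will be scored. Because this temperature is an empirical working value, we will confirm the yield before adding polymer.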